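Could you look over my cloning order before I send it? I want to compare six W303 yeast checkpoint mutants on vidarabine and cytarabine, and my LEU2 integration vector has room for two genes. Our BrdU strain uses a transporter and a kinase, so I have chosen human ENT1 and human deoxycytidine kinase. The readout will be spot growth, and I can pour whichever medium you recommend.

Keep deoxycytidine kinase (DCK), but replace ENT1 with human adenosine kinase (ADK). Pour defined plates that omit thiamine, adenine, uracil and leucine, and repair ade2 and ura3 so your strains can grow. On those plates, yeast imports enough of both drugs, and the main obstacle is adding the first phosphate. Your draft spends a slot on transport while leaving vidarabine to DCK, which handles it relatively poorly. The two kinases together sensitise cells to both drugs. Start near 10–20 μM, adjusting until an engineered Pol δ proofreading mutant is inhibited and its parent still grows.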